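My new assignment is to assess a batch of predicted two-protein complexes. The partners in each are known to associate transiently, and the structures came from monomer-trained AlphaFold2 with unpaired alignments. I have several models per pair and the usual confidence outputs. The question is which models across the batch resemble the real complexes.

Interface energy should guide me, since AlphaFold's confidence more often confuses moderately accurate poses with wrong ones. Even interface pLDDT scarcely beats pTM, rivalling energy only for highly accurate structures.

I will clear clashes with Rosetta FastRelax, constraining backbone and side chains to their starting positions without ramping. Then I will sort by InterfaceAnalyzer's REF15 cross-interface energy, treating about −16 Rosetta units or below as probably right. Because results elsewhere are mixed, I will first compare energy with confidence on related known structures and adjust that threshold.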